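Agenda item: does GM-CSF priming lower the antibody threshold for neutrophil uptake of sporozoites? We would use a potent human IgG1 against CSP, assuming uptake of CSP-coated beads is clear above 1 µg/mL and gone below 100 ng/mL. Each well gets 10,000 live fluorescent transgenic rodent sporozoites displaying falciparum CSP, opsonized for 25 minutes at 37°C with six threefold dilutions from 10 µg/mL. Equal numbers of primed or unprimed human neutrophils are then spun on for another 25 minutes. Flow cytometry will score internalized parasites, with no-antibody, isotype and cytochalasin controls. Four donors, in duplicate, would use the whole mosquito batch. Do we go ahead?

Six threefold dilutions from 10 µg/mL end at about 41 ng/mL. That brackets the bead transition, with two points inside it and one below. Four donors, two priming states and duplicates make 96 wells before controls, so about a million sporozoites depend on that range being right.

Should the bead threshold carry over? Beads hold a fixed coat of antigen and stay still. Live sporozoites are elongated and motile, carry very dense CSP with many repeat epitopes, and shed it. Avid binding could support uptake well below the bead threshold, leaving all six doses on the plateau. Conversely, cross-linking by a potent antibody during 25 minutes at 37°C could make them cast off the coat and its IgG before neutrophils arrive. It could also damage parasites enough to leak their fluorescent reporter, making uptake look weakest at high doses.

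Would the controls rescue either outcome? The no-antibody and isotype wells establish background, and cytochalasin helps distinguish engulfment from adherence. Testing both priming states in each donor handles much of the donor variation. Those features make a measured shift credible, but cannot supply a transition that falls outside the series. Two saturated curves, or two near background, would say little about whether priming moves the threshold.

Even if beads predict the unprimed response perfectly, there is little room for the effect being sought. A severalfold shift downward could put the primed threshold at or below the last dilution. The range might work, but finding out otherwise would cost a whole mosquito batch.

I would hold the four-donor run until a small part of the batch has been used for a range-finding test, leaving the remaining mosquitoes undissected. Use one donor, primed and unprimed, with the planned timing and controls, and tenfold steps from 100 µg/mL to 1 ng/mL. If both transitions appear, place the main dilutions across them and proceed, extending downward if uptake persists at the bottom. If uptake is absent or collapses at high doses, rework the opsonization, starting with a shorter, colder incubation, before committing the rest.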